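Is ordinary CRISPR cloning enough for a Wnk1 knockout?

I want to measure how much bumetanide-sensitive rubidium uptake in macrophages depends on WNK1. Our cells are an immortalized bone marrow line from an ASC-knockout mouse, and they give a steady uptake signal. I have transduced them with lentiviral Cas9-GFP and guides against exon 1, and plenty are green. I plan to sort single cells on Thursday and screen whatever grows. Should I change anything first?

Best answer: Go ahead with your sort. Wnk1 cloning tends to fail in immortalized macrophages that have a working NLRP3 inflammasome. Losing WNK1 worsens chloride and potassium loss, which promotes NLRP3 activation, so the nulls probably die by pyroptosis before forming colonies. Your cells come from an ASC-knockout mouse. NLRP3 needs ASC to activate caspase-1, so that route is already closed, and your uptake assay does not require it. You have no reason to switch lines or build an inducible deletion.

Expand 30–40 clones and plan on roughly one in five being null, although this will depend on your guides. The chance of getting at least one is 1 − (1 − p)^n, where p is the null frequency and n is the number screened.

Sequence the target site, then confirm that the protein is gone. WNK1 is large, so run a gradient gel and transfer overnight in the cold. Finally, compare rubidium uptake in several nulls with uptake in control clones from the same parent.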